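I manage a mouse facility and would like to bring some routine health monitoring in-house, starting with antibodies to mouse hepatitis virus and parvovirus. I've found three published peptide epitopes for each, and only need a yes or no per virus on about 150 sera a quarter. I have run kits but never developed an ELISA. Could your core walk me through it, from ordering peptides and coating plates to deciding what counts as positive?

I'd try pooling each virus's peptides, giving one test per virus. Order 1 to 2 mg of each at 90% purity or better, with biotin and a spacer. Get about ten positive sera per virus, including weak ones, and 40 negatives, then test the peptides individually, dropping unreactive or sticky ones. Pooling can erase weak signals, probably because fewer antibodies can bind with both arms. This varies between assays, so compare each pool, using its own cutoff, with its single peptides on the same sera. Keep separate wells if positives drop out.

Coat blocked streptavidin plates for an hour with 100 µL of peptide or pool at 1 µg/mL total. Add duplicate sera at 1:50 in PBS-Tween with 1% BSA for an hour, then HRP anti-mouse IgG at about 1:5,000 for another, washing four times after each step. Develop with TMB for 15 minutes, stop with acid and read at 450 nm. Include positive and negative controls on every plate.

Subtract each serum's reading in a no-peptide well, and set the cutoff at the negatives' mean plus three standard deviations. Run alongside your current provider for two quarters, and always confirm positives externally before acting. Use immunocompetent mice, avoiding C57BL/6 sentinels, which seroconvert poorly to mouse parvovirus.

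Parvovirus is the likelier to fail, because many capsid antibodies need folded protein. If peptides miss known positives even in separate wells, use recombinant VP2 from both MPV and MVM, or a kit, which may be just as economical at your numbers.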